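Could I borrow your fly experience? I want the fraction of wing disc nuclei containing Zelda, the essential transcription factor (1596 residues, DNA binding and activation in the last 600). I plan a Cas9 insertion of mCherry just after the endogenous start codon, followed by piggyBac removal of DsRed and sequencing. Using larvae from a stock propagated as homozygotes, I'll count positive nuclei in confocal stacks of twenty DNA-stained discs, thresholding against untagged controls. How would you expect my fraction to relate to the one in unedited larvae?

The detail I notice is that your stock propagates as homozygotes. I would ordinarily wonder whether putting mCherry on an essential transcription factor damages it, but in these flies all the Zelda, including the maternal supply, comes from the tagged allele. Embryos need it to activate their genome, so a seriously impaired fusion would not give you a self-sustaining stock. The position is reassuring too, since the tag sits about a thousand residues from the region that binds DNA and activates transcription.

Could a mild defect slip through? It could, but to matter here it would have to change which disc cells contain Zelda, and a slight change in activity is unlikely to do that. The gene keeps its own regulatory sequences, DsRed will be gone, and sequencing will confirm the junctions.

So I'd expect your fraction to be about the same as in unedited larvae. Go ahead with the twenty discs, score nuclei defined by the DNA stain against your untagged threshold, and report the mean and spread across discs.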